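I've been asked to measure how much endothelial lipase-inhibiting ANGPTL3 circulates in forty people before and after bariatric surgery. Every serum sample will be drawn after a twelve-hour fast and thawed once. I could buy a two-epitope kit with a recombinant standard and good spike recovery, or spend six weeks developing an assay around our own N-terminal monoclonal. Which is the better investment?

The obvious worry is that meals will confound the visits, but the uniform fast deals with acute feeding effects.

What bothers me more is that I'd be naming a broad measurement after one of its ingredients. The other ingredients then inflate it and can disguise a change. Calipers around a small mouse cheek tumour include normal muscle, so the baseline is too big and later growth looks smaller in proportion.

For me the extra bulk is full-length monomer, apparently inactive and the main ANGPTL3 species in serum. The kit counts it against a standard that is mostly active trimer, and recovering a spike of that standard wouldn't expose the problem. I'd overstate the inhibitor, and if surgery shifts the balance of forms, I could misjudge the change too.

I'll spend the six weeks. Our monoclonal goes on both sides of the sandwich, one portion biotinylated and one labelled, so a signal needs at least two copies of the epitope. I'll check the calibrator by blue native PAGE and fractionate pooled serum on Superdex 200. I want one early peak, increased by a wild-type spike and almost indifferent to the trimerisation mutant L124A. If I get that, I'll report trimers at both visits, with totals beside them.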